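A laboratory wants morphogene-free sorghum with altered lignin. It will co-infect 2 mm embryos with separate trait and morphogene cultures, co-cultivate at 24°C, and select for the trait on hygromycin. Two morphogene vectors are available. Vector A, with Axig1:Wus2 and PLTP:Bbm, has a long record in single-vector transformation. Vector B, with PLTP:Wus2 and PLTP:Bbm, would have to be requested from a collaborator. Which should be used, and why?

Model answer: The design requires a gene product to work outside the cell that makes it. A record earned within one cell says little about this, since stimulating the surrounding tissue may demand much more product.

The wanted plants arise from cells with only the lignin construct, so their WUS must come from neighbours. Vector A expresses Wus2 weakly and may yield no trait-bearing plants, wasting months for the sake of convenience. Its weak promoter is the probable cause, on limited evidence.

The laboratory should request B, because Wus2 delivered in a separate culture needs a strong promoter such as PLTP. The PLTP on Bbm in A does not appear to compensate. It should mix trait and morphogene cultures nine to one, plan provisionally on 10–12 independent, morphogene-free events per hundred embryos, and use PCR to remove escapes and morphogene carriers.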